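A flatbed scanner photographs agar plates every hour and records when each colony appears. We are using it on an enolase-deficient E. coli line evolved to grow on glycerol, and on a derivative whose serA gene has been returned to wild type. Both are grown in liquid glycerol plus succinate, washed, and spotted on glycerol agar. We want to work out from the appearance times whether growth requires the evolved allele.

Begin with what a spot contains. Suppose a fraction f₀ of the starter cells acquires a suppressor, a new mutation that restores glycerol use. If these cells have a growth rate advantage s, their fraction f after time t obeys

f/(1 − f) = [f₀/(1 − f₀)] × exp(st).

Succinate lets every cell grow, but the glycerol beside it can make s positive. Washing leaves f unchanged, so a spot of N cells receives Nf suppressors. Growing at rate μ, they reach a visible number V at

T = ln[V/(Nf)]/μ.

Early growth can therefore reflect the starter's history even when true revertants cannot divide.

The term to control is s, because it acts exponentially. Grow both strains without glycerol, in M9 with 40 mM succinate and xylose, which feeds the same side of the block. Try 5 to 10 mM xylose. Limit t by minimizing passages, and sample the chance variation in f₀ with about eight separate colonies.

Wash, spot with and without succinate, and scan for at least five days. Sequence all of serA from any revertant growth on glycerol alone. A growing parent beside revertants that need succinate supports necessity. Support for xylose comes from one background, so compare starter media yourself.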